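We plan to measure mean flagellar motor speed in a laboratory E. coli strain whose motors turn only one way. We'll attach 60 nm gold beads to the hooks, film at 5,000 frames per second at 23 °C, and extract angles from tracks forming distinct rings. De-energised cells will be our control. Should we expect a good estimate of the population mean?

Your motors must pass a visual audition before they are measured. Whenever admission depends on something that only some real cases display, the average describes that subset. Protein biochemists meet this when they insist that two partners each capture the other from an extract: real partners often work in just one direction, possibly because a capture tag is hidden.

Your extra demand is the ring, which a bead spinning on a tight orbit may never show. With F1-ATPase, ring selection can lose most rotors and put maximum speed about a fifth too low, without spoiling the kinetic fit. Greater drag on wide orbits is a possible, unproven explanation. I would suspect a low estimate for your motors too, but neither its direction nor its size is assured.

To find out, track every bead and compute the two-sided power spectrum of x + iy. Noise contributes equally to both directions on average, whereas rotation favours one. Excluding drift, score each bead as forward-minus-reverse power over total power. Begin at 0.15 and raise the threshold until almost no de-energised controls pass. Get speeds from a Gaussian fitted to the difference spectrum, since noisy angle traces drop turns. Finally, compare spectral speeds between rings and other rotors, and report the mean over all accepted motors.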